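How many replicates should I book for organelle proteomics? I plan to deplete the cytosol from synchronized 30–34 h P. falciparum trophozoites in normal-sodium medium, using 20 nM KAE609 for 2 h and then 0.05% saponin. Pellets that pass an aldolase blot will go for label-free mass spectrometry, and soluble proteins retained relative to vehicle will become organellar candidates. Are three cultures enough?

Before counting cultures, consider that you're using one marker to approve a treatment for thousands of proteins. Wherever sensitivities vary, a mild input sorts things by ease of response, and the slow end looks like a separate class. In sparse brain labelling, an activator dilution suited to hippocampal neurons can leave cerebellar neurons dark, probably because they require more of it.

Your dark neurons would be cytosolic proteins that escape less readily than aldolase. They would join your candidate list in every replicate.

A cytosolic enzyme can survive extraction at 100 nM and be cleared at 1 µM, while mitochondrial and apicoplast signals persist. Why, and how many proteins behave so, is unknown. Start with three cultures, each split among vehicle, 100 nM and 1 µM for 2 h, and book nine runs. Validate your saponin for drug-dependent aldolase loss, checking stage and lot if that fails. Draw candidates from the 1 µM pellets, and flag any still declining between doses as unresolved.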